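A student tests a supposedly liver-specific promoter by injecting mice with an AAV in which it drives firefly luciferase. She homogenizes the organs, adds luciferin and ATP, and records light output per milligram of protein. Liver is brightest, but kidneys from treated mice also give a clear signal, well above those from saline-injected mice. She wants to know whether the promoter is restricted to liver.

**1. When is a high kidney reading likely to come from the mouse's own enzymes?**

That concern arises with alkaline phosphatase reporters. Mouse kidney can keep hydrolyzing 4-methylumbelliferyl phosphate despite an hour at 65 °C and L-homoarginine. In that assay, a claim of renal expression needs an excess over vehicle kidneys, supported by staining or reporter mRNA.

**2. Does that concern apply to her measurement?**

It does not, because her reporter is firefly luciferase. Kidney phosphatases do not produce light from luciferin and ATP, and mice have no luciferase of their own. She has no reason to exclude kidney or to stain it for phosphatase.

**3. How should she analyze and report the data?**

She should proceed normally, calculating the treated mean minus the saline mean for each organ, with a confidence interval. The clear kidney excess counts as reporter expression and belongs in the specificity comparison. She can report that expression is strongest in liver but also occurs in kidney with this capsid, route and dose.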